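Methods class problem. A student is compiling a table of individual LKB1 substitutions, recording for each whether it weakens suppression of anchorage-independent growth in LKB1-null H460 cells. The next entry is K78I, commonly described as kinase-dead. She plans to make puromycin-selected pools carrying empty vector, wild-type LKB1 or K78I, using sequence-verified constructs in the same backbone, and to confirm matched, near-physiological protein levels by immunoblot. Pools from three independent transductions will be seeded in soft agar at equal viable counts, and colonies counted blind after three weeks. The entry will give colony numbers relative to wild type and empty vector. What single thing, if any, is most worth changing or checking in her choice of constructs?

I need these constructs to show whether K78I suppresses colony formation less well than wild-type LKB1. Wild type defines full suppression and empty vector defines none, so both ends of the scale are present. What else could separate the mutant from wild type?

A stray mutation or a different promoter could, but the constructs are sequence-verified and share a backbone. K78I might be less abundant, or overexpression might mask a partial defect, but she will confirm matched, near-physiological levels. With no functional endogenous LKB1 in H460, I also needn't worry about the mutant interfering with a resident wild-type protein.

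I wonder about selection, since active LKB1 can slow growth and favor low expressers in the wild-type pool. The immunoblot would reveal substantial loss before plating, and later escape would tend to shrink the difference from an inactive mutant. If suppression disappeared altogether, the empty-vector comparison would show it. Pools from three independent transductions make integration effects unlikely to dominate, while equal viable seeding and blind counting cover plating and scoring.

The label kinase-dead tempts me to ask for a second catalytic mutant, such as D194A, or a kinase assay. K78I could conceivably disturb folding or binding to STRAD and MO25 as well as catalysis, and matched abundance wouldn't exclude that. But this matters only if she concludes that suppression requires kinase activity. Her table records what each substitution does to suppression, and a defect arising through any of those routes would still be a real effect of K78I. Another mutant would simply be another entry, and it could not make this one more accurate.

I see no appreciable risk that her choice of constructs will produce a misleading entry. I would change nothing, and have her go ahead with empty vector, wild type and K78I as planned.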